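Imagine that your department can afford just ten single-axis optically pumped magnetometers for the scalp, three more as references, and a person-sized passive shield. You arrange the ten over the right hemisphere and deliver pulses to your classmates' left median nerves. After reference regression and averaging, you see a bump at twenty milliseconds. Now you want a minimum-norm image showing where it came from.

Your instinct is to protect that bump. But what matters is how far it stands above the noise. So try first-order homogeneous field correction: put your unit sensor orientations into a ten-by-three matrix N, and apply I − N pinv(N) to measurements and forward model alike. Half your bump may vanish, yet far more of the leftover interference can go with it.

Is that guaranteed? No, the evidence is narrow. Run both versions and measure how many baseline standard deviations separate peak from baseline. If correction wins across your classmates and places the source near the central sulcus, keep it.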